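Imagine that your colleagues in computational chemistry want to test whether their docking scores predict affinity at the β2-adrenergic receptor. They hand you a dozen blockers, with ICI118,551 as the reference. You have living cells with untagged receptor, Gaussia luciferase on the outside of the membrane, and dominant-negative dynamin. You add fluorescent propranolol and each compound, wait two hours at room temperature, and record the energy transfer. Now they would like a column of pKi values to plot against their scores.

Before you send that column, ask what the light is counting. In bystander BRET, it counts tracer-bound receptors at the surface, so it can change with occupancy or with receptor number. You might say that dynamin has taken care of the number. But you have only blocked removal. Receptors can still arrive.

And with your reference compound, at room temperature, low concentrations actually raise the signal. You get a hump, then displacement. Perhaps the drug brings receptor to the surface, though that hasn't been tested. Your software will still produce an IC50, and your colleagues may blame their model for your error.

So do the two hours on ice. That is the change that gives you a normal curve back. The evidence covers just this receptor and competitor, so for the other eleven compounds, run cold and room-temperature plates side by side.

Here is the recipe. Transfect receptor, luciferase and dynamin mutant at about 20:1:5. Use 300 nanomolar BODIPY FL-propranolol with each dilution series in HEPES-buffered saline, and include wells with no tracer, tracer alone and saturating competitor. After incubating, don't wash. Add 5 micromolar native coelenterazine and read 530 over 480 nanometers quickly, before the plate warms.

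Subtract the no-tracer ratio and call tracer alone 100 percent. Now look closely at the low doses, because your entire signal is only 0.01 to 0.03 BRET units. Are they reproducibly above 100? Then keep those points, and don't pin the plateau. A rise that vanishes on ice suggests a cellular response. If it stays, check for optical interference in cells without transfected receptor.

Fit the monotonic cold curves to one site, and make sure that waiting longer doesn't move the IC50. Then Ki = IC50/(1 + [tracer]/Kd), with Kd also measured on ice. Take the negative base-ten logarithm of the molar Ki, and send that column with the temperature in its heading.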